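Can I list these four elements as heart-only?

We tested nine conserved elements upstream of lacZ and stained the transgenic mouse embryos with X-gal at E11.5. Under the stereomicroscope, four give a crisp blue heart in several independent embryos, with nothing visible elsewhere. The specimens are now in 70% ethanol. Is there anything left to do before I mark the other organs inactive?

Yes, section all four before marking liver inactive. Even a crisp heart pattern can conceal liver staining, probably because the blood-rich liver has its own colour and sits directly beneath the heart. How often this happens is unknown.

Embed through graded ethanol and paraffin:alcohol mixtures, omitting xylene, which can dissolve the blue product. Cut 5 µm sections through both organs and view them without counterstain beside a nontransgenic control. Look for blue inside liver cells on at least two sections, then confirm in independent embryos. Meanwhile, write "not detected in whole mount".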